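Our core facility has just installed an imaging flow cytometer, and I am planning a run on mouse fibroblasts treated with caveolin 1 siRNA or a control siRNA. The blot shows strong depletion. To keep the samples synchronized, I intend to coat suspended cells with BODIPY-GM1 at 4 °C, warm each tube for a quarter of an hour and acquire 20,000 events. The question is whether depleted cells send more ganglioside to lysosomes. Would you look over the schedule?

Change the labeling before you book the run. Your schedule samples a period when routes other than slowly budding caveolae probably dominate. Missorting takes prolonged oversupply to show, so thousands of events could simply give you a very precise negative.

1. While the cells are still attached, give them 5 µM albumin-complexed BODIPY-GM1 continuously for 3 hours at 37 °C.
2. Rinse and allow 1 hour in warm, probe-free medium, with 20 nM LysoTracker Deep Red for the final stretch.
3. Detach gently and acquire live, focused single cells promptly.
4. Divide background-subtracted BODIPY signal in the LysoTracker mask by the whole-cell signal. Shift one channel by more than a punctum's width to estimate chance overlap, and record total retained probe too.
5. Include cold-only and quarter-hour tubes, in which both treatments should look alike.

Look for greater retention and lysosomal signal in depleted cells. This expectation comes from knockout fibroblasts, and not every lab sees it. Verify it with independent siRNAs, and inspect attached cells by microscopy, since rounding crowds organelles together.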